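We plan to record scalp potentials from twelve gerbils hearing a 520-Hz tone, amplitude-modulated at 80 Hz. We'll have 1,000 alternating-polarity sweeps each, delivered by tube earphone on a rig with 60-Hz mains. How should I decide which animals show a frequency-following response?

You need a yes-or-no rule for something that can appear in several forms. Define it by the commonest, and you lose the rest. Microbiologists sorting bacteria for binding lose rare, real binders that way when they require every species to be detectable before sorting too.

Your tempting requirement is a peak at 520 Hz, but the tone also contains 440 and 600 Hz, so that could undercount responders.

Healthy people sometimes respond detectably only at such a sideband. I can't promise that gerbils do, so record which frequencies pass in each animal. Leave out 600 Hz, which is a mains harmonic. Subtract the polarity averages, test 440 and 520 Hz against nearby noise bins at 0.025 each, and accept either. Clamp the tube to check leakage, and report "not detected" only when both frequencies fail.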